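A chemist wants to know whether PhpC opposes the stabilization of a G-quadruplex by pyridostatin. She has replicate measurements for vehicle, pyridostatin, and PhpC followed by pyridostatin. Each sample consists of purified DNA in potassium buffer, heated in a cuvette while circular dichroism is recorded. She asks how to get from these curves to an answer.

Ellipticity tracks the folded fraction, so each transition's midpoint gives a melting temperature, Tm. Stabilization raises Tm, and opposing it lowers Tm again. In cells treated live, pre-extracted, fixed and stained with azMultiTASQ, PhpC alone can raise foci counts and conceal such a reversal. These cuvettes contain neither cells nor a staining step, so that problem cannot arise, and direct comparison works. Calculate ΔTm = Tm(PhpC plus pyridostatin) − Tm(pyridostatin). Provided pyridostatin raises Tm above vehicle, a reliably negative difference across replicates means that PhpC offsets some of the stabilization.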